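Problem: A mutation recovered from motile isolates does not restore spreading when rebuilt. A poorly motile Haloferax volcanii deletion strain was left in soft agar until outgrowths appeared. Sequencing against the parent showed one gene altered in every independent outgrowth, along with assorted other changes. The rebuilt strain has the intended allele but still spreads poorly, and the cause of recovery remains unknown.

Possible cause: The recurrent gene improves spreading generally, while a different second mutation relieves the defect in each isolate. Counting hits then favors the general adaptation.

Remedy: Grow independent wild-type colonies under identical conditions and sequence purified edge isolates, even if they look normal. Subtract each parent's variants. Treat genes hit in both backgrounds as probable assay adaptations, then search the mutant-only changes for a common operon or pathway.

Check: Evidence for this explanation is limited, and both changes may matter. Rebuild each new candidate with and without the recurrent allele, and score spreading early.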